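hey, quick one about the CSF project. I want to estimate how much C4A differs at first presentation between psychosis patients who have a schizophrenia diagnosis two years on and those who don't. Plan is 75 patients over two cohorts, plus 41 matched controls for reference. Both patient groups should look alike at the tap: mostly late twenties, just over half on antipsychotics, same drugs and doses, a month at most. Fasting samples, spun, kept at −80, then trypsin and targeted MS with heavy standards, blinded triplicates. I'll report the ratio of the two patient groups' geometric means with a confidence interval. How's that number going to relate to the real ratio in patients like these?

I'll start in the patient, where C4A reaches CSF from local production and from plasma. Could antipsychotics shift it? Possibly, but exposure is short and alike in both groups, so a shared proportional effect cancels. To distort the ratio, the drugs would need to act substantially differently in the two groups, and I see no reason to expect that.

Next I follow it into the tube. Spinning removes cells and leaves soluble C4A, which keeps well at −80. Activation may cleave it, but most tryptic peptides survive that. Some protein sticks to plastic or escapes digestion, and heavy peptides won't correct those losses, although they do correct ionisation differences. Still, biasing the ratio by 10% takes a 10% recovery difference between groups, which is unlikely when samples are handled alike before anyone knows the outcome. With a peptide that distinguishes C4A from C4B, shared losses divide out.

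So I expect your number to be an approximately unbiased estimate of the real ratio at first presentation, with sampling error as the main gap. Assuming roughly equal groups and 40% variation between people, the 95% interval would extend roughly a factor of 1.2 either way. I'd go ahead, using log concentrations with cohort as a term.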